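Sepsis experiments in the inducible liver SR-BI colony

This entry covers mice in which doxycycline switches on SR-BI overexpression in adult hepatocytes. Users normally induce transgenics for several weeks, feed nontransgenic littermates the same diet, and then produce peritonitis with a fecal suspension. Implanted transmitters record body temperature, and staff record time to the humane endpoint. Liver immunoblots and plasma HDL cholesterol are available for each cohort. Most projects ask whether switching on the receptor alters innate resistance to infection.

1. Examine the adrenals after induction. They depend on HDL, so liver overexpression can almost empty them while their own transgene expression stays negligible. Collect glands from about five mice per group, both unchallenged and 24 hours into sepsis.

2. Stain cryosections with Oil Red O and express droplet area as a percentage of cortex. Use a counterstain to find the cortical boundary, and process wild-type glands alongside to distinguish depletion from failed staining.

3. Never substitute plasma HDL for histology. ELISA and enzymatic readings may differ greatly, so run both on shared samples with sex-matched controls.

4. Assay septic corticosterone in about eight animals of each genotype. Compare the genotypes directly, because a deficient gland can still raise its output.

5. Assign every genotype to both replacement and vehicle. This is the essential step, since temperature and endpoint times cannot separate hormone shortage from immune failure. Budget 15 to 20 mice per arm for a large benefit, and more for an interaction test.

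6. Dose subcutaneously at challenge with 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, in 20 mL/kg saline with 3% dimethyl sulfoxide. Continue daily at half strength for four days. Include a glucocorticoid-only arm, as the need for mineralocorticoid may vary by line.

7. Score rescue against vehicle-treated animals of the same genotype. Steroids can increase deaths among controls, so a vanished genotype difference is insufficient evidence.

8. Read the three measurements together. Rescue with depleted lipid and low corticosterone supports an adrenal contribution. Rescue alone may reflect direct suppression of inflammation, and no rescue points elsewhere. A gland can lose over half its lipid and still respond adequately.

This procedure rests on sparse evidence from male transgenics with surgical, antibiotic-treated sepsis, and diversion of cholesterol to the liver is inferred. Repeat the checks for each line and induction schedule.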